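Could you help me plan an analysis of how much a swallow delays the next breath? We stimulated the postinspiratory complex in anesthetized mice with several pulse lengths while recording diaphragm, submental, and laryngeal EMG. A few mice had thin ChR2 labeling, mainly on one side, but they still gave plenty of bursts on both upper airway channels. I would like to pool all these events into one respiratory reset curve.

Sparse, lopsided expression can produce bursts on both channels that are not swallows, and pooling them would contaminate your curve. First calculate laryngeal minus submental peak time, then regress burst duration on pulse duration within each mouse and pattern. Build the curve from events that have a positive lag, outlast brief pulses, and show a slope near zero. Events that peak in the larynx first, stay within the pulse, and lengthen with it need their own category and curve. The link to expression is provisional, so check it against blinded cell counts from each side.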